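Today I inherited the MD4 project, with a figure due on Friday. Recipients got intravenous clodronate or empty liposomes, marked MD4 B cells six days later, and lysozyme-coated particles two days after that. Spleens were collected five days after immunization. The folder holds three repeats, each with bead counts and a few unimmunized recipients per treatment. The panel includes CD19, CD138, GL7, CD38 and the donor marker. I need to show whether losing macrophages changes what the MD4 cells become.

What would a low MD4 count actually tell me? It could reflect poor priming, or a spleen that simply holds far fewer B cells of every kind. Clodronate can produce the second outcome, and our eight-day gap is no protection. With donors tracking a pool one quarter its normal size, a twofold defect would look eightfold. The figure therefore needs to show the general loss and the specific response separately.

Panel A will show bead-derived lymphocytes and B cells per spleen. I must draw the B cell gate around the CD19-dim, CD138-positive plasmablasts too. Support for this side effect is modest and other groups' findings are mixed, so this panel is my check that it happened here. With steady totals, I can stay with absolute numbers.

Panel B matters most if totals are down. For each mouse, I will divide MD4 plasmablast, germinal centre and memory events by that spleen's total B cell events and multiply by 100. Should MD4 cells be a large part of the denominator, I will restrict it to host B cells.

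Before trusting that panel, I need the unimmunized recipients, since cells injected six days after the drug may have escaped the loss. If their MD4 frequencies agree between treatments, panel B stands. If their MD4 numbers agree while host cells fall, percentages would flatter the clodronate group, and I will return to counts. If neither agrees, each responding count gets divided by its treatment's average unimmunized MD4 count.

Panel C will give each fate as a percentage of all MD4 cells.

Every mouse gets a dot, and I will test the logged normalized values with repeat as a block. A fate that drops in both B and C supports a selective effect. One that merely follows panel A gives me no evidence that it specifically needs macrophages.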